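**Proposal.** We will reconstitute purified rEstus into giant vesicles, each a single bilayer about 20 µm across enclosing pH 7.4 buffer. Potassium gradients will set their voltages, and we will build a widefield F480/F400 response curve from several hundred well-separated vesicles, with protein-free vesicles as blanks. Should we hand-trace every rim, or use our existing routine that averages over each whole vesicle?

**Review.** Averaging an entire object to learn about its surface raises the question of what else contributes. A total is inflated when it contains a second source that the blank lacks. In cells, that source is sensor in internal compartments, dim at 480 nm but bright at 400 nm, probably because of acidity. It makes whole-cell ratios read too depolarized, and untransfected blanks miss it, which is why cell work uses only membrane pixels.

Your vesicles each have one membrane and only buffer inside, so there is no compartment to hold such a pool. Light appearing in the centre comes from the top and bottom of the same bilayer, at the same voltage. Hand-tracing would cost time and discard useful photons. Use the whole-vesicle routine with your planned blanks.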